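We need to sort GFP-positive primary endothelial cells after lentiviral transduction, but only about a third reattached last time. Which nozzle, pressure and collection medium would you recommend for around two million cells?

Use a 100 µm nozzle at about 20 psi, and collect into complete endothelial growth medium with serum raised to 20%. If that is what you used last time, or the cells are particularly large, move to a 130 µm nozzle at 10 to 12 psi, which is slower but gentler.

Let the cells recover for at least three to four days after transduction, and harvest at 70 to 80% confluence with Accutase or brief TrypLE. Resuspend your two million in 0.5 to 1 mL of calcium- and magnesium-free PBS with 1 to 2% BSA, 25 mM HEPES and 1 mM EDTA. Pass them through a 40 µm strainer just before loading. Add DAPI to exclude dead cells, and set the GFP gate with untransduced cells. At 1,000 to 2,000 events per second, the sort should take roughly 15 to 35 minutes.

Collect into 15 mL polypropylene tubes, precoated with serum and holding 3 mL of medium with HEPES. Each 100,000 cells brings about 0.3 to 0.4 mL of sheath fluid with the 100 µm nozzle, so change tubes before the medium is diluted by half. Spin at 200 g for five minutes and plate in warm medium on fibronectin at 15,000 to 20,000 cells per square centimeter. Size the dish from a real count, because sorters often overstate recovery. Change the medium the next morning.

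Aim for about an hour from detachment to plating, since endothelial cells tolerate suspension poorly. It helps to plate a small aliquot that sat alongside but was never sorted. If it also attaches badly, look at the harvest, coating or viral toxicity. If only sorted cells suffer, go to the larger nozzle or a low-pressure microfluidic sorter.

Should the vector carry a resistance marker, antibiotic selection avoids the problem entirely, and above roughly 85% GFP-positive you may not need to enrich at all.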